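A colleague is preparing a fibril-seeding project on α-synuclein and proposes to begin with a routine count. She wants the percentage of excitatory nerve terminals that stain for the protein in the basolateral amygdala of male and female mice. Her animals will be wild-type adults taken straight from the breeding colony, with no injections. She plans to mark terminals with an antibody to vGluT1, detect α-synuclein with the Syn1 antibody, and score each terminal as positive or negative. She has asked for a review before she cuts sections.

A hasty count would get the denominator wrong if terminals were picked with the α-synuclein channel showing. Bright ones would catch the eye, dim ones would be skipped, and the percentage would come out too high. Choosing them by vGluT1 alone prevents this.

The choice of antibody becomes a problem after seeding. In mouse basolateral amygdala one month after α-synuclein fibrils are injected into the striatum, Syn1 labels about a quarter of vGluT1 terminals, while Syn9027, which binds another part of the protein, labels about three quarters. Their mean intensities fall similarly, and the reason for the different counts is unsettled. That tissue needs both antibodies.

Her mice, however, are wild type and receive no fibrils. In the basolateral amygdala of such animals, both antibodies label most vGluT1 terminals, and either is enough for a count. She can follow the ordinary procedure.

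1. Stain sections from both sexes for vGluT1 and Syn1 in the same run, so that a difference between batches cannot pass for a difference between sexes. Include the usual negative control, ideally α-synuclein knockout tissue.
2. Image matching levels of the amygdala at constant microscope settings, with the animals' identities concealed.
3. Outline 20 terminals per image while viewing only the vGluT1 channel.
4. Measure the α-synuclein intensity inside each outline and subtract the background.
5. Set one cutoff above the negative control's signal and apply it to every animal.
6. Calculate the percentage positive as 100 × positive terminals / all outlined terminals. Average the images within each mouse, and compare the sexes using one value per mouse, since terminals from the same brain are not independent samples.

The plan is approved. She should cut her sections and count with Syn1 alone.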